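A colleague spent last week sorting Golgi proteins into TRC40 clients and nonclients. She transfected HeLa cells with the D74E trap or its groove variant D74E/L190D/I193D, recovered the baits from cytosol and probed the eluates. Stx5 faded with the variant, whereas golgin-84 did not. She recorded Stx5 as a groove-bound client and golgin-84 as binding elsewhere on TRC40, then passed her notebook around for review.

The Stx5 call is reasonable, but the golgin-84 call is premature. The aspartates can shift the groove's preferences, and golgin-84 has the central transmembrane histidine that predicts retention by this variant. She should add D74E/L190K/I193K, divide client signal by bait signal, and compare both variants with D74E. Loss with lysines, which is expected for golgin-84, points to charge-sensitive groove binding. Only retention with both charges would favor another binding mode. The histidine's causal role is unproven, and mutating it would test that.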